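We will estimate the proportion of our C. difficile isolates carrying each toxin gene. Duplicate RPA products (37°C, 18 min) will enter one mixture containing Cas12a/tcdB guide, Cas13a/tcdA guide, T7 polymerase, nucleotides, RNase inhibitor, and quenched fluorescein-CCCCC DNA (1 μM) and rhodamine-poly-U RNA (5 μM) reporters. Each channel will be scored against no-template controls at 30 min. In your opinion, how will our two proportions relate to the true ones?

I first wonder whether either enzyme can light the other's channel. Activated Cas12a can cut RNA weakly, and the poly-U reporter is in fivefold excess. Since no-template controls contain no activated Cas12a, they would miss this background, and a tcdB-only isolate could be called tcdA-positive. However, Cas12a strongly prefers DNA and cuts poly-C well, while Cas13a benefits from both transcription and its preferred RNA substrate. Any leak should be small beside a true positive, mattering mainly if the cutoff barely clears the blank. Cas13a should leave the DNA reporter alone, and the dyes separate well with suitable filters.

Next I consider what the supporting ingredients might do. RPA brings single-strand binding protein, but five bases offer it little grip. T7 polymerase could make some promoter-independent RNA, but a five-base template is poor, and that background would also appear in the blanks. The RNase inhibitor targets RNase A-type enzymes and spares Cas13a. Activated Cas12a attacks single-stranded DNA far faster than the duplex tcdA template, so transcription should continue. With abundant DNA from isolates, these effects would have to suppress signal almost completely to change a call.

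Finally, I ask what carrying tcdA means. Some toxin A-negative strains, notably ribotype 017, retain much of the gene and will score positive if the amplicon lies in the retained part. That matters for inferring toxin production, but it is still correct detection of tcdA sequence.

I therefore expect both proportions to be close to the true carriage proportions, provided the primers and guides match conserved sites and a tcdA primer carries the T7 promoter. I would run each amplicon alone in the complete mixture and set the cutoffs above any signal in the opposite channel, then report the results as gene carriage.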